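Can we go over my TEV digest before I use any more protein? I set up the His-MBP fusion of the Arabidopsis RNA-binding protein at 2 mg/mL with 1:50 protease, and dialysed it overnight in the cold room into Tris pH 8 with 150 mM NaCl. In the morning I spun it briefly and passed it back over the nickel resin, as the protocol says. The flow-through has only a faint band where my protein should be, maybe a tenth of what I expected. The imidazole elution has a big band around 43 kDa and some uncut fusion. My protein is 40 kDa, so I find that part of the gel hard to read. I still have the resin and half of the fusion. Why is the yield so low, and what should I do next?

Most likely your protein precipitated or phase-separated once cleaved, and you lost it in the spin or on the resin. The big 43 kDa band is probably His-MBP, so the digest largely worked.

- Run any surviving pellet and some resin boiled in SDS buffer beside the elution. A longer run on a 10% gel should help separate 40 from 43 kDa.
- Wash the resin with 1 M NaCl, then 6 M urea, and check both washes for your protein.
- Digest 20 µL portions of fusion at 1 mg/mL in 150, 500 and 1,000 mM NaCl, doubling the TEV at high salt. Also try 250 and 500 mM pH-adjusted arginine, which dissolves some salt-resistant condensates. Compare cleavage, supernatants and pellets.

Scale up the most soluble condition, keeping that buffer plus 20 mM imidazole for the nickel step. Arginine can weaken nickel binding, so check that the tag still sticks. If none works, store it uncut and cleave in the assay.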